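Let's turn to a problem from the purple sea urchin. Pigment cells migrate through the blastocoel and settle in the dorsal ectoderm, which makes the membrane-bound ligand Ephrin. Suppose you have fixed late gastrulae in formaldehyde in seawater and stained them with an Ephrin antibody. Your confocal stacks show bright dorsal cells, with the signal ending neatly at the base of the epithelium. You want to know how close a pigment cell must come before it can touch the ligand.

You might answer that it must reach the cell bodies. But in life, those cells send actin-containing threads, called cytonemes, up to 15 µm into the blastocoel, and when the threads are preserved they carry most of the Ephrin signal. Your fixative lost them. Ordinary buffered formaldehyde or cold methanol would too, and you would never suspect it, because the right tissue still lights up.

So start again with live embryos, and fix for 20 minutes in PEM, a cytoskeleton-stabilizing buffer, with formaldehyde. Try fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, at room temperature. Drain the seawater first, since its calcium uses up EGTA, and add at least 20 volumes. Wash gently, stain, and image the ectoderm side-on with at least 15 µm of cavity beneath it.

Those amounts are conventional, and the evidence for the fixative is qualitative, so check with phalloidin that spare embryos keep their threads. Then you can measure where contact is possible. Whether signaling requires the threads is another experiment.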